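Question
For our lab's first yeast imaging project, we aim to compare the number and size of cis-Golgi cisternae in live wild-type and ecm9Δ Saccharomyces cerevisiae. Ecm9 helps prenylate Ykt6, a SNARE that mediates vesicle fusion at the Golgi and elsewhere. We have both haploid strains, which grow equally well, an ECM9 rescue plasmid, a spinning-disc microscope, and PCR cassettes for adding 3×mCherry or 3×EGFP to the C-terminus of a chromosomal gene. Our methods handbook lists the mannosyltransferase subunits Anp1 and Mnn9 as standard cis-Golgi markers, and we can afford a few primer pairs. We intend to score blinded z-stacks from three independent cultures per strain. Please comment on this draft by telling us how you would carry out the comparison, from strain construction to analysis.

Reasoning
The comparison depends on the marker reporting cisternae equally well in both strains. From general yeast biology, Anp1 and Mnn9 are membrane proteins with lumenal C-termini, and they work together in building cell wall mannan. Either cassette would therefore hang about 80 kilodaltons on the only copy of a working enzyme subunit.

Wild-type cells may tolerate that, but impaired Ykt6 could already weaken Golgi glycosylation. The tag and deletion together might then produce sick cells or altered cisternae. Equal growth of the untagged parents does not exclude this, and rescue would misleadingly correct it too. These enzymes also stay in the early Golgi by vesicle recycling, which involves Ykt6. Fewer or smaller spots could thus mean displaced marker, and agreement between two partners in one complex would prove little.

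Colour is a lesser issue. The early Golgi is only mildly acidic, so EGFP should work, whereas mCherry survives in vacuoles and could add misleading objects. Tagging should not disturb retention by masking a cytosolic tail, since that tail is N-terminal.

The enzyme problems are real risks, though neither is certain, and avoiding them costs only primers. The main marker should be Sec21-3×EGFP, a COPI subunit known to tolerate C-terminal tags and label mainly early cisternae from the cytosolic side. Since it also participates in traffic, each tagged strain should be checked for growth against its untagged parent. Separate Anp1-3×EGFP strains, checked likewise, should provide corroboration.

Integrate the cassettes into both haploids, verify junctions and repeat length by PCR, and introduce the rescue plasmid or empty vector. Grow three independent cultures per strain to mid-log phase in the same selective medium. Collect fast, whole-cell stacks at about 0.25 micrometre spacing with fixed settings. Segment them blind in three dimensions, recording spots per cell volume, apparent size and intensity, with cultures as the replicates. Sizes near the diffraction limit will be only relative.

A rescued difference seen with both markers in healthy strains would give good confidence that the cisternae changed. A difference confined to Anp1 should be reported as marker-specific.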